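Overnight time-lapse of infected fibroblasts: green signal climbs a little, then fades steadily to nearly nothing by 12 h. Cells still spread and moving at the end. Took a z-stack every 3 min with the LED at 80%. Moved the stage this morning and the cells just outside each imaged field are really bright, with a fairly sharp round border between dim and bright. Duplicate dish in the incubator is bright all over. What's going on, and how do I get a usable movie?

You're photobleaching the GFP. The round border marks the illuminated patch, and the bright cells outside it and in the duplicate dish show that the infection and incubation were fine. Expression won briefly, then bleaching overtook it over those 240 stacks.

Aim to cut the total light at least 20-fold. Start with the LED at 5 to 10%, exposures of 100 to 200 ms and a frame every 15 minutes, which is plenty for following viral gene expression. Fibroblasts are flat, so use a single plane, or three at most. Recover signal with 2x2 binning, the highest NA objective that suits your field and low-fluorescence medium without phenol red. Noisy images are fine if you can measure them.

Check that the LED actually switches off between exposures, as it may be staying on through z moves or even between time points. Use camera triggering if available. Focus with hardware autofocus or transmitted light, and close the field diaphragm to just outside the camera's view so you don't bleach neighbouring positions.

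You can test the settings today on the bright duplicate dish. Take as many exposures as the whole movie will need in quick succession, aiming to lose less than about 10% of the signal. Those cells also show how bright things will get, so set the exposure to keep them below saturation. For the real run, use a fresh dish and include a few positions imaged only at the start and end. Similar final brightness, morphology and spread of infection will tell you the imaging is gentle enough, since cells can keep moving despite light stress.

If it still fades, go to every 30 minutes or try riboflavin-free medium, which can improve GFP photostability. If you need 3-minute resolution, use it only for the hour or two that matters. I wouldn't try bleach correction on last night's movie, because it can't separate bleaching from changing expression.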